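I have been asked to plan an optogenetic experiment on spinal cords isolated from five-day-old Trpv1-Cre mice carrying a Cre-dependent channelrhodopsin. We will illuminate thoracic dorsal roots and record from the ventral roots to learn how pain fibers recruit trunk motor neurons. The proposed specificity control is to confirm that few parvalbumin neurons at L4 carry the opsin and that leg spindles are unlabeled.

My control has to cover the pathway I am recording. In mice this young, the Trpv1-Cre lineage includes a subset of proprioceptors that supply back muscles and contact median motor column neurons. A thoracic response could therefore include direct proprioceptive input. Leg spindles would miss it, and so could L4, where only about a tenth of proprioceptors are the back type.

I will cross the driver to Ai14 and examine five-day-old pups. In thoracic and lumbar ganglia, I will look for labeled parvalbumin neurons. In the cord, I will look for labeled VGLUT1 boutons on ChAT-positive cells, scoring the median and lateral columns separately. Then I will check the opsin's own tag at those sites and in erector spinae endings, using Cre-negative littermates for background. Anatomy alone won't tell me how much these fibers contribute to the recording.

If we later ablate the lineage, I will start by comparing back muscle endings, median column boutons and T6-T9 counts with littermates. For now, if proprioceptors carry the opsin, I will attribute responses to Trpv1-lineage afferents and drop the claim of pain fiber specificity.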